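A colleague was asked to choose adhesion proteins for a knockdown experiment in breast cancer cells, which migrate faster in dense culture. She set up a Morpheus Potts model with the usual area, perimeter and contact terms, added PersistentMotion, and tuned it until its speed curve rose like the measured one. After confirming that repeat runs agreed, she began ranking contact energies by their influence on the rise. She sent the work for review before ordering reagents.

Hold the order until the full density sweep has been repeated with ConnectivityConstraint as the sole change. These simulated cells may be gaining speed by coming apart and crossing one another, in which case the ranking could reflect how easily they tear. Repeat runs would faithfully reproduce that error.

Inspect individually coloured cells and tally their connected components, correcting for boundary wrapping. Check whether persistence rises alongside speed, and whether isolated cells still move properly under the constraint. Keeping cells intact can invert the curve, so rank targets only if the rise survives.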